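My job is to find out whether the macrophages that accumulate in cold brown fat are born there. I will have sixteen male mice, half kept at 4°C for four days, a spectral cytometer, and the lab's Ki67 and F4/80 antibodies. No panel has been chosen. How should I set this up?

The easy route lets one antibody define my cells in an altered tissue. Whatever else it binds would have its behaviour counted as theirs. Primers for one diatom genus do this in Arctic water, where they pick up an outsider and inflate the species tally. I could end up reporting local macrophage birth from another cell's division.

F4/80 also stains the monocyte-derived dendritic cells that expand in cold brown fat, and transcripts suggest that the cycling is mostly dendritic. So identity comes before origin. I'll exclude eosinophils and monocytes, call CD64+MerTK+ cells macrophages, and find CD11c+MHCII+ dendritic cells among what remains. I'll record counts and Ki67 for each, and believe in increased macrophage division only if a two-hour EdU pulse confirms it in that subset.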